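Dear student,

A blocking antibody is meant to catch its target before the target acts. One that stops the human cell-death protein BAK after incubation on ice can seem useless against mouse BAK. It binds the mouse version more slowly, possibly because a loop must move aside, and needs a warmer incubation to show what it can do.

Soil bacteria get similarly misjudged when ranked for their output of iron-scavenging compounds. Feed them all succinate, and a strain that produces plenty on glucose may produce almost nothing. In both cases, identical treatment happens to suit one candidate better than another. Now to your plan.

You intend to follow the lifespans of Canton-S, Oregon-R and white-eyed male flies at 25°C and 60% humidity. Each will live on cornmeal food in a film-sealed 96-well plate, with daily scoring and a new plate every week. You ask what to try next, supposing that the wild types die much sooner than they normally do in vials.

Your strains correspond to the two proteins, or to the bacteria, and the week in one well is your ice bucket or succinate. A strain that tolerates that week badly will seem to age quickly, and you could go hunting for longevity genes to explain a housing problem.

The comparison can't tell you what goes wrong in the well. You might guess drying food, but the hazard appears to be condensed water, which gathers into droplets and probably kills by accident. Larger wells don't rescue survival and may harm older flies.

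So keep the 96-well plates, with about 170 µL of food per well, cooled and surface-dried before sealing. Cut a cross in the film over each well, and aspirate the flies into fresh plates every 2–3 days. Bacteria can each be ranked on their best medium, but your strains should all follow the schedule that the most sensitive one needs. Expect better survival, though not necessarily full lifespan. Run weekly plates and vials alongside to the end, and distrust any strain difference that shrinks with frequent changes.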